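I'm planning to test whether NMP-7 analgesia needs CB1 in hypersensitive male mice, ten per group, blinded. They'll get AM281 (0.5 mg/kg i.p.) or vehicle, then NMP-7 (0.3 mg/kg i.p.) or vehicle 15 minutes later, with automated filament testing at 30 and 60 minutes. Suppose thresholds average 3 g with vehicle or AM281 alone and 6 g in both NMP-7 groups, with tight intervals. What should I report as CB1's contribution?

Your comparison is the drug's effect with and without the antagonist. NMP-7 raises thresholds by 3 g in both cases, so the estimated interaction is zero. AM281 alone leaves thresholds unchanged, which argues against an effect of its own masking a reversal.

The main thing to weigh is whether AM281 actually blocks CB1 during testing, since an ineffective antagonist would give the same numbers. It is a selective, brain-penetrant antagonist with nanomolar affinity, and 0.5 mg/kg i.p. is within the range ordinarily used against CB1-mediated effects in mice. Your readings fall 45 and 75 minutes after dosing, a reasonable window. Blockade need not be complete, either: if CB1 carried much of the analgesia, substantial partial blockade should reduce it. Hiding that contribution at both times would require very little occupancy or a large surplus of agonist drive, and nothing about this low dose of NMP-7 suggests such a surplus. Showing that your AM281 reverses a known CB1 agonist would be useful confirmation, but failed blockade is not the likeliest explanation.

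A measurement ceiling could also conceal a partial reversal, but 6 g is ordinarily well below the cutoff of an automated filament device, so that is unlikely unless you set yours unusually low.

I would report no detectable CB1 contribution: NMP-7 raised thresholds from 3 to 6 g, and its effect was fully retained after AM281. Give the estimate as 0 g, or 0% of the drug effect, with the confidence interval for the interaction showing how small a contribution could have been missed. This supports analgesia that does not require CB1 at this dose and these times in hypersensitive male mice, although it does not identify which target is responsible.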